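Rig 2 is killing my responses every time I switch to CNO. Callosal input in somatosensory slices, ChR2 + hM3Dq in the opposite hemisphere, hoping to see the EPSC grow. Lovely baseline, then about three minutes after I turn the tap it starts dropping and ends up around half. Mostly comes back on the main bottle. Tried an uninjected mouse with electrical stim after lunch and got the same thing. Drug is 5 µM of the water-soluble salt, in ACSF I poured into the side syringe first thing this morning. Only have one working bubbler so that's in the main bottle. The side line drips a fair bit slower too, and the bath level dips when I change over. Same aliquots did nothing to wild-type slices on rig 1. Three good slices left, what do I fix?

Fix the gassing first. Bicarbonate ACSF left in a syringe since morning loses oxygen and turns alkaline, and your slow side line adds to the hypoxia. The uninjected slice shows the drop happens without hM3Dq, and rig 1 makes CNO itself unlikely.

Discard that solution and make up CNO in freshly bubbled ACSF. Split the carbogen line with a T-piece and put fine tubing into the syringe. Failing that, fill it just before use.

Next, match the flows at about 2 to 3 mL/min by raising the syringe and clearing any air or kinks. The dip in level can shift temperature and stimulation, so check that both level and temperature hold through a switch.

On the slice already in the bath, or your first good one, switch to drug-free ACSF from the side line for ten minutes while watching series resistance. If the EPSC holds, go straight on to CNO in that cell.

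If it still drops, or time is short, skip the side line. Record a ten-minute baseline, then add CNO stock to a known volume in the bubbled main bottle, for example 50 µL of 10 mM per 100 mL. That is the safest route for today's slices. Set aside clean ACSF to bubble for washout, and use one application per slice, since hM3Dq effects can outlast the wash.

Once perfusion is sound, a drop seen only in CNO could be real, since hM3Dq on terminals can suppress transmission. That may not hold at callosal synapses, so look for a rise in paired-pulse ratio and check later that ChR2-only slices are unaffected.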